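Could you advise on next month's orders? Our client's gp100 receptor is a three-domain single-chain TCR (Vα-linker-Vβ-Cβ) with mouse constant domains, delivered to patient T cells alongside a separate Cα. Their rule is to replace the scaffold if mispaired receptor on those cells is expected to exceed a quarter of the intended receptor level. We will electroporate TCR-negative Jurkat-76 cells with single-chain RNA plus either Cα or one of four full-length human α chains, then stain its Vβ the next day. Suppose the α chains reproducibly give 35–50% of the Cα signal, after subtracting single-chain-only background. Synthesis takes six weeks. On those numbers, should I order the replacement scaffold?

Start with what the stain recognises. The Vβ belongs to the single chain, so it reports that chain reaching the surface, whichever partner helped it there. Jurkat-76 has no receptor of its own to confuse the reading, and you have subtracted what the single chain manages alone. A reproducible signal with human α chains is therefore good evidence that mispairing can happen. Differences in RNA delivery could shift the percentages, but are unlikely to create that signal with all four chains.

Now consider what else the empty cell does. By having no receptor, it also removes the competition. Each human α chain meets your single chain as its only available partner, with plenty of CD3 to complete the assembly. In a patient's T cell, that α chain has its own β chain to pair with. The supplied mouse Cα is also present, competing for the single chain, and mouse constant domains tend to favour each other. Your experiment puts Cα and human α in separate samples, so neither contest takes place.

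This matters because the client's quarter refers to mispaired and intended receptors sharing one cell. Your 35–50% compares how well each partner works unopposed. A partner that performs moderately well alone may get very little of the single chain when a better one is present. Competition will probably lower the ratio, although scarce Cα or an unusually favourable α chain could keep it high. No simple correction converts one number into the other.

The six-week wait makes ordering early tempting, but it does not bring these numbers any closer to meeting the client's rule.

Do not order the replacement on those numbers. I am confident they cannot establish that the limit is exceeded, though mispairing remains a risk. Deliver the single chain and Cα together to primary T cells by the clinical method, capture surface receptor through mouse Cβ, and quantify the associated human α against mouse Cα. Apply the client's rule to that ratio.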